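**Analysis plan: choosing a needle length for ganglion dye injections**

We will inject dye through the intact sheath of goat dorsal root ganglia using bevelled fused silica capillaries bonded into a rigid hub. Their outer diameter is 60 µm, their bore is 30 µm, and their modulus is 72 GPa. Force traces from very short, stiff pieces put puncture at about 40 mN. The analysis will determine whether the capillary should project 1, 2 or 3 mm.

**Model.** We will calculate the buckling load as π²EI/(KL)², with I = π(D⁴ − d⁴)/64 for outer diameter D and bore d. We will set K = 2, the fixed-free condition. The conventional K = 0.7 assumes that tissue anchors the tip, but a bevel can glide over a rounded sheath and the ganglion can roll away. That assumption can overstate capacity eightfold and would pass all three lengths.

**Decision.** Fixed-free loads at 1, 2 and 3 mm are approximately 106, 26 and 12 mN. Only 1 mm exceeds the puncture force. We will then check separately that its margin covers force scatter and dimensional tolerance. If greater reach requires a wider capillary, we will remeasure the force and recalculate with K = 2.

**Verification.** Evidence for this rule is sparse and comes from solid shanks. We will therefore record force and video during repeated insertions into fresh ganglia at realistic angles. A sharp force drop will count as puncture, and bowing without one as buckling. Failure loads will be compared with predictions for K = 0.7, 1 and 2.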